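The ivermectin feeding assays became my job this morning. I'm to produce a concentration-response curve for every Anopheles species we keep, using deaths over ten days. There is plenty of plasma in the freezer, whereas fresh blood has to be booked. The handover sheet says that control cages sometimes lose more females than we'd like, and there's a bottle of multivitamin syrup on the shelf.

I'd better book the blood. The mosquitoes would probably take plasma happily, but I'd be measuring a different potency. Relative to whole blood at the same drug level, it spares An. dirus and hits An. minimus harder. If even the sign changes between species, I have no way to borrow a conversion, and untreated cages won't tell me anything is wrong.

Plasma can still be my diluent, provided it's human AB-positive. I'll dilute the DMSO stock in it, in amber glass, and mix one volume into 99 of fresh blood.

It's tempting to leave the syrup on all week, but I could end up with lovely controls and an inflated LC50, as happens with dirus. New adults will get 5% syrup with 5% sucrose for 48 hours only, then 10% sucrose, on fresh cotton daily. I'll feed them at 5–7 days old after 16–20 hours on water.

The survival gain isn't certain, and our syrup may behave differently. I'll raise part of the first cohort without it and compare both baseline deaths and LC50.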